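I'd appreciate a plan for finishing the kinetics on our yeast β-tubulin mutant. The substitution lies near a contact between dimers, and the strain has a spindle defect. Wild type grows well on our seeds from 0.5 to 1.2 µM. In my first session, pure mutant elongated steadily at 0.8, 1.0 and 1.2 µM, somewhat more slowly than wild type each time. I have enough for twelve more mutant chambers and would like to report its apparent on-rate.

Repeat the direct comparison of the two pure proteins at matched concentrations. Use 0.8, 0.9, 1.0 and 1.2 µM on three separate days, giving each of your twelve mutant chambers a wild-type partner.

A different design is needed when a mutation favors assembly so strongly that tubulin polymerizes away from seeds at ordinary loadings. One then searches far below the wild-type range and, failing that, mixes the proteins. Your mutant elongates steadily, and more slowly, inside the wild-type range, so neither step would be a good use of your protein.

Keep temperature, buffer and seed batch the same within each session. Average the plus-end growth rates in each chamber, then fit v = kC − b for each protein and day, where C is tubulin concentration. Report k as the measure of apparent on-rate, together with the mutant-to-wild-type ratio and its uncertainty across days.

Show the paired speeds too, since slower growth does not necessarily mean a smaller slope. Treat b/k, the apparent critical concentration, cautiously because it is extrapolated.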